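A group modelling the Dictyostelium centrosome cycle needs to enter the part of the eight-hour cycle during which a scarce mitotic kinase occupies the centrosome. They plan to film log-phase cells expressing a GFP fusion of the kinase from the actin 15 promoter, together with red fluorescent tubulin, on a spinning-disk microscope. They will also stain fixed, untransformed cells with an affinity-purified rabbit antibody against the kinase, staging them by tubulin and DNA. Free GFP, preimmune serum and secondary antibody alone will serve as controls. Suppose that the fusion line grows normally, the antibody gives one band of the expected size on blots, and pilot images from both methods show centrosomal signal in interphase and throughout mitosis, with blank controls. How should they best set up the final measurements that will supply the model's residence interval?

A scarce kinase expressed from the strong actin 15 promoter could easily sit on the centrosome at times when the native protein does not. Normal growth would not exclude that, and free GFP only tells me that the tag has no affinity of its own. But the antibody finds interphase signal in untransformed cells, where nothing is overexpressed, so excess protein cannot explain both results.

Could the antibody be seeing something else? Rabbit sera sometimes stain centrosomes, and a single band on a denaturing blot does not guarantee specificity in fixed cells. Affinity purification would retain antibodies that recognize a similar epitope on another protein, and preimmune serum says nothing about antibodies that appeared after immunization. What would such a cross-reaction look like? Much of the centrosome is permanent structure, so the likely result is a spot at every stage. That is also the error I would expect from overexpression. Since both faults push toward permanence, matching pilots need no great coincidence, and neither method can vouch for the other. I cannot tell whether either fault is present, but nearly all of the eight hours rests on that doubtful interphase signal.

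The final measurement should come from a fluorescent knock-in at the kinase's own locus, expressed from its own promoter. I would verify the replacement by genomic PCR and confirm that the line grows and divides like its parent. A weak signal would call for a brighter tag, such as tandem mNeonGreen, with expression left alone. I would then film unsynchronized cells with red tubulin under gentle illumination, scoring when the signal appears and disappears relative to microtubule breakdown and anaphase. The model should receive that interval of detectable residence, and the entry should stay open until then.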